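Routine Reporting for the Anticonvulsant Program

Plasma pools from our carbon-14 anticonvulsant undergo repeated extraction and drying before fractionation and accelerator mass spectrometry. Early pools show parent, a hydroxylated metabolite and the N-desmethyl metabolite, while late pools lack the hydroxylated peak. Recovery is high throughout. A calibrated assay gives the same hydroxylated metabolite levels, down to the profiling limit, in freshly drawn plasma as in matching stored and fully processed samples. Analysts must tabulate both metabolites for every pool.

Tabulate the peaks as measured, and enter the hydroxylated metabolite as below the detection limit in the late pools.

1. Cite the agreement between fresh and processed samples. A long workup can erase an unstable hydroxylated metabolite by turning it into the N-desmethyl product while recovery stays high. Where that remains possible, a missing peak requires LC-MS of minimally handled plasma. This metabolite demonstrably survives our storage and preparation, so no additional run is needed.

2. Calculate each peak's share of the profile and multiply it by the pool's total radioactivity concentration, applying the usual recovery correction. This works because the carbon-14 response does not depend on which compound carries the label.

3. Assign the N-desmethyl peak wholly to that metabolite, because a precursor that remains intact adds nothing to it.

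4. State the detection limit beside each blank entry, because smaller amounts may still circulate and the limit depends on how much plasma was processed.

5. Submit the table for ordinary review, since the loss of the peak at late times can be read as a real fall in plasma concentration.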